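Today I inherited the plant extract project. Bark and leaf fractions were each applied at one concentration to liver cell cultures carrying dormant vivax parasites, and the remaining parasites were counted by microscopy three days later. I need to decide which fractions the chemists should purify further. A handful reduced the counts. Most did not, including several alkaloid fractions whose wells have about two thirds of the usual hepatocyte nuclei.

Those missing nuclei mean I cannot call the alkaloid fractions inactive. Injured liver cells appear poor at disposing of damaged hypnozoites, which then stay in my count. An active ingredient could be hidden by its own toxicity, or perhaps by another component's. Before discarding anything, I will dilute every fraction with about 20% nuclei loss or worse to one tenth and one hundredth, however unimpressive its parasite count. If parasites reliably disappear where the nuclei recover, it earns purification. Whether extracts behave this way is uncertain, and these dilutions will check it.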